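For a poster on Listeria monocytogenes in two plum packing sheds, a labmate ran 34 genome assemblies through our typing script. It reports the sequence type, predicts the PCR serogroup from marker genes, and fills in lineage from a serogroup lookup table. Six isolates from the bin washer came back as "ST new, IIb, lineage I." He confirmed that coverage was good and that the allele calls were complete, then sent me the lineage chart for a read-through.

My review was that those six lineage calls are not yet supported. The script found ORF2819, called IIb, and looked up lineage I without ever examining ancestry. Certain lineage III strains possess the same gene, so they get the same label whether the serogroup comes from a gel or a flawless assembly. Fruit packing environments can harbor plenty of lineage III, and a new sequence type from one is the cue to check. Any mistake here would raise his lineage I bar and lower his lineage III bar.

I suggested that he begin by sorting all the profiles. Established types keep their known lineages. A new type with six alleles in common with a member of an established clonal complex belongs to that complex and ordinarily to its lineage. Types separated from every known profile by at least two loci are singletons.

The work that counts most is placing those singletons. He should run core-genome MLST on them alongside reference genomes from each of the four lineages, then build a neighbor-joining tree from the pairwise allele differences. References for III and IV are essential, because an isolate cannot cluster with a lineage that is missing from the tree. For any later isolate without a genome, he can concatenate and align the seven MLST genes instead, moving to genome sequencing if branches are poorly supported or loci disagree.

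Each singleton then takes the lineage of the references it clearly joins. Where that contradicts the lookup table, he should use the tree, keep the serogroup as a separate observation, and infer no serotype from it. Until then, the six should appear as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

He should not simply move them to lineage III. Most IIb isolates are lineage I, and there is no reliable general rate for the exceptions. The chart can be redrawn once the tree is done.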